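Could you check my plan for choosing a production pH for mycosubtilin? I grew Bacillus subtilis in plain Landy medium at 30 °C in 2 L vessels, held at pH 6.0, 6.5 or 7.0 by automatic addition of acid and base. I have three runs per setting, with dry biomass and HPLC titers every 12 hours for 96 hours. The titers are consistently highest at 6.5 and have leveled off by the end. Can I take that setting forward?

The usual approach is to pick the pH with the best titer, which can mislead when the buffer changes along with pH. In flasks, 100 mM MES can cut lipopeptide production severalfold, so MOPS alone is the safer choice despite slightly more drift. Your vessels held pH by titration and contained no MES, so that problem does not arise. Read the comparison as it stands. Take pH 6.5 forward as the best setting you tested, and harvest when the titer reaches its plateau. You need no extra buffer controls.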